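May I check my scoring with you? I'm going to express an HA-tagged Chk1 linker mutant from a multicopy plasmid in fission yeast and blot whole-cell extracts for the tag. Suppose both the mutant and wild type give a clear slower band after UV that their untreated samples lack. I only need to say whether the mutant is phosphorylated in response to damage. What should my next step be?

In that case, score it as phosphorylated. The troublesome result is a multicopy mutant with no shift, because phosphorylation can escape the direct blot. That result calls for immunoprecipitation and phospho-S345 detection. Your mutant would have a clear damage-induced shift, and a problem that conceals shifts cannot manufacture one. There is no reason to spend 10 mg of extract on a retest. Present the untreated and irradiated lanes together with wild type, confirm the pattern in your normal replicates, and report the positive from the anti-HA blot.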